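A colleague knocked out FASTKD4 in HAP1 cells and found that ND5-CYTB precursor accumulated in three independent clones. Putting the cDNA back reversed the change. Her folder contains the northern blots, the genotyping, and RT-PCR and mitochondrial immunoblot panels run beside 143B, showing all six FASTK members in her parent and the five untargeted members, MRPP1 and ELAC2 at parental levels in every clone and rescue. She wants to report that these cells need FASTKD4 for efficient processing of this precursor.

Her reading is sound. A knockout within a gene family can mislead when the parent never expressed the target, when a relative was already missing, or when editing pushes another member up or down. In HAP1 the particular concern is FASTKD2, which is undetectable in some stocks and apparently present in others. With reports so mixed, anyone using the line has to look at their own cells.

Her panels settle the matter. The parent expresses the whole family, and the clones have lost FASTKD4 while its relatives and the two processing factors stayed level. She needs neither a different cell line nor a restored paralog, and can finish with the ordinary analysis.

1. She should document the disruptive edit and the loss of FASTKD4 protein in each clone.

2. She should quantify the precursor and the mature ND5 and CYTB bands from unsaturated exposures, normalising each to the loading control.

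3. She should divide each normalised value by the parental value from the same blot, and show the three clones separately with their variation across replicate cultures. Agreement among them argues against an accident of cloning.

4. She should plot the rescued cells alongside, since reversal ties the defect to FASTKD4 and argues against an off-target edit.

5. She should include the expression panels and word the conclusion around this transcript. A further claim that less ND5 protein is made would require a translation assay, because RNA abundance does not reliably predict synthesis.

Her present claim concerns processing alone, and the evidence supports it. She can write it up as proposed.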